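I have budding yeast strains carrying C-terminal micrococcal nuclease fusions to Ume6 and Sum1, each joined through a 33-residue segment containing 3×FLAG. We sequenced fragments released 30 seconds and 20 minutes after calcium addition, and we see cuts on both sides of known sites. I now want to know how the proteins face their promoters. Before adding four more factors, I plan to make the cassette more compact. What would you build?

Keep your present cassette, with FLAG between factor and nuclease, and spend the cloning effort on the termini. Where a protein ends in a long flexible tail, that tail probably determines reach, so a smaller linker changes little. Where a folded domain holds the end away from DNA, shortening may stop cleavage altogether.

Inspect all six proteins and favor whichever end lies nearest the bound DNA. For your existing pair, consider N-terminal versions with the same long linker. Their two-sided patterns do not show that binding lacks orientation. Support for switching ends is thin, so compare both versions directly. Do likewise for any short linker, and lengthen it if the protein is expressed without cutting.

Take sites and orientation from the 30-second libraries. Align strong motifs (p < 0.001) by strand and average fragment ends per base across 100 bp. Scale by genome size divided by mapped fragments, and subtract identically scaled free nuclear nuclease. After confirming enrichment at known sites, look for one dominant flank. Poor-motif peaks appearing only at 20 minutes need independent confirmation.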